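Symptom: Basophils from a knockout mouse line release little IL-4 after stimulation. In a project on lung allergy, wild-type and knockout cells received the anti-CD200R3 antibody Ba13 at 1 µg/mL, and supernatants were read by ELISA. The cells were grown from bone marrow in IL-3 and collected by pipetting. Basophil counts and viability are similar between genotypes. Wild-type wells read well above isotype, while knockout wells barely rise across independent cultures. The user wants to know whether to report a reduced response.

Low cytokine release is informative only when the stimulus works in that preparation. Ba13 can fail in enzyme-digested mouse lung, where the remedy is anti-FcεRIα (MAR-1) at 1 µg/mL for 3 hours. Reports on that failure are mixed, so compare the antibodies yourself if you move to lung tissue.

These cells came from marrow cultures, and the wild-type wells show that Ba13 activates them. Keep the stimulus. Subtract each culture's isotype value, compare the genotypes across independent cultures, and report the reduced IL-4 response to CD200R3 stimulation.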